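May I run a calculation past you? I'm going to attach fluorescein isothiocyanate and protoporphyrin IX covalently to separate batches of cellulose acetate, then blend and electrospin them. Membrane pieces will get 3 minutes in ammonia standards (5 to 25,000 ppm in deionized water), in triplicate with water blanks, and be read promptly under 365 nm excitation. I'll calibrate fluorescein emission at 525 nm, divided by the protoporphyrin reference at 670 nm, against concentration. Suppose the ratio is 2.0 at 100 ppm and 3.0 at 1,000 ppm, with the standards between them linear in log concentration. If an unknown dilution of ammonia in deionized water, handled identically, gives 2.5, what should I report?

A ratio of 2.5 lies halfway between our two standards, and the calibration is linear in log concentration, so we go halfway between log values of 2 and 3. Now let's imagine that the resulting answer proved wrong despite good blanks and standards, and ask what we could have missed.

Ammonia might change the protoporphyrin emission, which a water blank would not reveal. But it would do the same in the standards, so that effect is already in our curve. We would be mistaken to attribute the whole response to fluorescein, yet our concentration would still be right. To bias it, the reference would have to behave differently in the unknown, and we have the same solute, water and three-minute exposure. The same reasoning covers any slight alkaline hydrolysis of the membrane that releases dye.

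We should also remember that fluorescein senses ammonia through its basicity, so evaporation or carbon dioxide uptake in the unknown alone could lower the reading while the standards looked fine. At this slope, a 10% loss of effective concentration moves the ratio by about 0.05, and a twofold error needs a shift of 0.3. Leaving a sample open or letting its membrane dry could matter, but fresh, capped solutions and equally prompt readings make a large difference unlikely. The unknown contains no separate buffer or other base to upset the comparison.

So we have log C = 2 + (2.5 − 2.0)/(3.0 − 2.0) = 2.5, giving 316 ppm, which we report as about 320 ppm ammonia in the solution tested. We should calculate its uncertainty on the log scale and convert back. For illustration, an uncertainty of 0.05 either way in the ratio would give roughly 280 to 355 ppm.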